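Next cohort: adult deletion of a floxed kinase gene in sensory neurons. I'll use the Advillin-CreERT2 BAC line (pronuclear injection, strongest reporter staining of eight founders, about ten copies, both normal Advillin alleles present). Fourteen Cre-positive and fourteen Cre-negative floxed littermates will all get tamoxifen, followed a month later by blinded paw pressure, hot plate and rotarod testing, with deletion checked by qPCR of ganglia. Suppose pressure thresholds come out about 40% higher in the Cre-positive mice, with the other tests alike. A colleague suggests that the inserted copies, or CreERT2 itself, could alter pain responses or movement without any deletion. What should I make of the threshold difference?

Let's start with what paw pressure measures: the force at which a mouse detects something noxious and pulls away. Reduced mechanical nociception raises it, but so could weakness or sluggishness. Matching rotarod and hot plate results argue against those, and both groups receive tamoxifen.

Now we suppose that the kinase does nothing. Your colleague is right that the transgene travels with the deletion, and qPCR can't separate their effects. The insertion could disrupt a gene, or ten copies could supply enough activated Cre to stress neurons. However, both Advillin alleles are intact, a hemizygous insertion usually leaves a working copy of whatever it hits, and Cre activation is brief. Because this driver acts broadly across sensory neurons, damage sufficient to raise thresholds by 40% would probably also disturb heat responses or coordination. We would therefore expect either no difference or a broader deficit. A large, purely mechanical artefact is possible, but less likely.

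Provided that qPCR confirms deletion, we should read the difference as most likely showing that the kinase contributes to normal sensitivity to noxious pressure. Tamoxifen-treated Cre-positive and Cre-negative mice without floxed alleles would test the remaining alternative, and we would expect their thresholds to match.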